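An RNA editor that leaves its target methyl mark untouched is easily dismissed as inactive. Yet one built from inactive LwaCas13a and the ALKBH5 catalytic domain works when its guide covers the mark. It lacks the longer reach of related editors, possibly because it grips RNA weakly.

Similarly, generic proton exchange rates suggest recording NMR spectra of a labelled hyaluronan sugar near pH 8. The best signals come above pH 9, probably because its two linker protons exchange at atypical rates. In both cases, a working range inherited from other molecules misses the right setting.

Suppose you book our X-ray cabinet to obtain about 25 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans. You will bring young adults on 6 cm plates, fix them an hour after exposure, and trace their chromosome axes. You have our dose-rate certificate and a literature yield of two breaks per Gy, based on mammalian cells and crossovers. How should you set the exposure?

The literature yield is also inherited, and will describe its original material better than yours. Like the editor's assumed reach or the generic exchange rates, it could centre your effort in the wrong place. Allowing for endogenous foci, it suggests about 10 Gy, which may deliver half your target.

After cesium-137 irradiation, these nuclei can gain only about 0.7 foci per Gy, reaching roughly 12 at 10 Gy and 25 at 30 Gy. The shortfall is unexplained and not consistent across laboratories, so for X-rays it is a suspicion to test. We recommend a first session at 0, 10, 20, 30 and 45 Gy, repeated once, with at least six gonads scored per dose. Interpolate from your counts and confirm independently. If positions along the axes matter, compare them with unirradiated controls and prefer 30 Gy or less, because 60 Gy of gamma rays essentially erases the normal bias toward the outer thirds.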